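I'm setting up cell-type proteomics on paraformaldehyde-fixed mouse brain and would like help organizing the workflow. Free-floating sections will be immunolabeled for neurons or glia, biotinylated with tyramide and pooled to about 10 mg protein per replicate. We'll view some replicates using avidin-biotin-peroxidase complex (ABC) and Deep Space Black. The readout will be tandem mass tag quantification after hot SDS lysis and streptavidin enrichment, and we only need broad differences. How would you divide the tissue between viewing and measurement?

Let the same tissue serve both purposes. Sections developed this way should yield much the same relative protein abundances as undeveloped ones, whereas a strict division can leave you with fewer replicates.

After biotinylation and quenching, take one replicate from every group, counting the no-primary control as a group. Incubate it for 30 minutes in ABC made with 10 µL of each component per mL PBS. Develop it in Deep Space Black at 2 µL per 0.5 mL buffer, with three 10-minute washes between steps.

Once you have viewed the sections, process them alongside the rest. Use sonication and an hour at 99 °C in 4% SDS, 1% sodium deoxycholate and 50 mM triethylammonium bicarbonate. Clarify, reduce, alkylate and dilute to 2% SDS, then enrich about 9 mg per replicate. Give every tryptic digest its own randomized channel.

As experience with this practice is slim, compare the scatter between stained and unstained replicates with that among unstained ones. Include the stained replicates in the final analysis once you see that they agree.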